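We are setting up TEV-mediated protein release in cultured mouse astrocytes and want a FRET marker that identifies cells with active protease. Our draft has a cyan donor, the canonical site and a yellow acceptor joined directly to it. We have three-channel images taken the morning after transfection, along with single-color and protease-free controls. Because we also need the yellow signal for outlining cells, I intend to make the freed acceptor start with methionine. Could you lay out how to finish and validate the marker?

FRET that remains after protease expression mainly reports molecules that are still uncut. With a folded acceptor right beside the site, these can be the majority even after a night, probably because access is restricted. Methionine at P1′, the position after the cut, may then leave FRET almost at control level, despite its tolerance in vitro. You would score protease-positive astrocytes as negative.

1. Build a version that keeps glycine and has a charged spacer of about ten residues, such as a FLAG epitope, between the site and the acceptor. This is the change that matters most. It can give nearly complete cleavage with severalfold less protease plasmid while preserving your yellow signal.

2. Use the single-color controls to correct for bleed-through and direct acceptor excitation, and determine FRET efficiency E in each cell.

3. Calculate R = E(with protease)/E(without protease), giving each construct its own control. Approximately 1 − R has been cleaved.

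4. Titrate the protease plasmid. Widely scattered values that keep falling with dose mean cleavage has not plateaued. With first-order cleavage, a variant with relative rate f leaves R^f. Methionine may be very roughly ten times slower, which would turn half uncut into more than nine tenths uncut.

5. Compare the original and spacer versions at the same subsaturating dose, because saturation conceals differences.

6. Follow the calibrated donor-to-acceptor ratio. A rise above one suggests that freed acceptor is being degraded, which you can test with a proteasome inhibitor.

7. Adopt the marker when a modest dose gives R near zero, little variation between cells and a ratio near one.

These expectations rest on limited HeLa evidence, so let your astrocyte titration decide. The roles of spacer charge and length are unresolved, proteasomal loss is tentative, and methionine combined with a spacer is untested.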